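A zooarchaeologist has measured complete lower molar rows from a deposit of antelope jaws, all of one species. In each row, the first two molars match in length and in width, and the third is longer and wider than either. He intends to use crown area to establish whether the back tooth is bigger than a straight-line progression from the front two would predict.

Estimated crown area is length multiplied by width, so it can contradict length when those dimensions follow different trends along a row. Such rows need a separate conclusion for each measure.

Here the first two teeth match, which reduces the prediction 2M2 − M1 to M1 under either measure. The deviation (M3 − 2M2 + M1)/M1 becomes M3/M1 − 1. Because the third tooth is both longer and wider, this is positive for length and area alike.

He can proceed with area, give its mean deviation and 95% interval, and describe the tooth as larger than predicted.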